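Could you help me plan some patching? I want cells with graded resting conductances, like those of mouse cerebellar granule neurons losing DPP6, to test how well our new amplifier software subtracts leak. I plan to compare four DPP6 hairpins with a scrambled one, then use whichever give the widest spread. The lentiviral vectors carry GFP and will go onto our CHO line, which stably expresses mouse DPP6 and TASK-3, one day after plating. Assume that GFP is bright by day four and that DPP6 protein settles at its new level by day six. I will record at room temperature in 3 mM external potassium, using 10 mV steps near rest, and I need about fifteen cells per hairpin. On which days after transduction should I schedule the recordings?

My first thought is day six onward, since GFP on day four would mark cells whose DPP6 is still falling. Could waiting lose the knockdown as the cells divide? Lentivirus integrates, so daughters inherit the hairpin, and I see no narrow window to catch.

Division does matter in another way, though. Granule neurons stay put, whereas CHO cells double roughly daily or faster, so a dish plated before transduction will probably be overgrown by day six. Touching cells can couple electrically, adding their neighbours' conductance to the apparent leak. A scrambled control could look consistent under those conditions while coupling blurred the differences between hairpins. I therefore need to passage the cultures and patch isolated cells.

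Would the spread come from DPP6 at all? The line has both mouse DPP6 and TASK-3, so the intended ingredients are present, although I can't assume the size of the effect. Off-target effects would trouble a mechanistic study, but any stable conductance will serve for testing software. TASK-3 rectifies in 3 mM potassium, but 10 mV steps near rest should keep the response approximately linear.

That leaves workload. Four hairpins plus scrambled, at fifteen cells each, make 5 × 15 = 75 recordings. If I allow fifteen good cells a day, that takes 75 ÷ 15 = 5 days. Giving each hairpin its own day would confound it with culture age and recording conditions.

I would record on days seven through eleven, taking about three GFP-positive cells from each group daily. My two precautions are to split the cultures around day three and as needed thereafter, keeping them subconfluent, and to seed sparse coverslips the day before each session so that you patch single cells with equal recovery time. I expect stable knockdown throughout and am confident of the timing, but less sure that these four hairpins will give as wide a spread as you want.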